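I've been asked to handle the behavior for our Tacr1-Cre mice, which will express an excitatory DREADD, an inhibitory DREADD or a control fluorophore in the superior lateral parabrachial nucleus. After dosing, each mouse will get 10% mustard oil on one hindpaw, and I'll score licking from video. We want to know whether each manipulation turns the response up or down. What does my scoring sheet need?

These neurons give me pause, since they make lick counts misleading in the hindpaw clip assay. There, bouts drop with both activation and silencing, and I would need shaking time and licking after clip removal to tell the two apart.

My stimulus is mustard oil, though, and with it licking points the right way: activation raises it and silencing lowers it. The usual sheet will do. I'll code the videos to hide treatment, score licking over the same window for every mouse, and compare each group with the fluorophore controls.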